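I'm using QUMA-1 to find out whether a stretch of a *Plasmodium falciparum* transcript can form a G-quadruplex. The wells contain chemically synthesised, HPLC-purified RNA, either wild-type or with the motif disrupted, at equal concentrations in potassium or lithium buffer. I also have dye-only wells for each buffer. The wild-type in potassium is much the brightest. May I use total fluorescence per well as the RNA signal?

Reading total QUMA-1 fluorescence as RNA signal is the standard approach, and it can mislead in fixed parasites, where nuclear DNA appears to supply much of the staining. Your wells hold synthetic RNA with no DNA to compete, so go ahead without nuclease digests. Subtract the matching dye-only blank, average your replicates, and compare wild-type with the disrupted version in each salt. Brightness that depends on both potassium and an intact motif supports quadruplex formation. Report that this RNA can fold in vitro, which leaves its state in living parasites open.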